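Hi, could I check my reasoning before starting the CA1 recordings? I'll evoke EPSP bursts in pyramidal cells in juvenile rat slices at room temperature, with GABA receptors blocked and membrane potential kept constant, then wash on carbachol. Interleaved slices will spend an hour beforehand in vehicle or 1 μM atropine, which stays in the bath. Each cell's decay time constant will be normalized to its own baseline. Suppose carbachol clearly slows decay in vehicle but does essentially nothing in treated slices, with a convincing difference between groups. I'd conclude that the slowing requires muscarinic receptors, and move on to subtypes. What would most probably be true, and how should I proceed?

Carbachol activates both nicotinic and muscarinic receptors, so the inference rests on whether atropine removes the slowing for the reason intended. At 1 μM it should block all five muscarinic subtypes effectively, and an hour of incubation with continued presence in the bath is ample even at room temperature. Atropine can affect some nicotinic receptors, but wholesale block at this concentration is an unlikely explanation for losing the entire response.

What might the slice be doing during that hour? Its cholinergic terminals can still release acetylcholine, particularly during stimulation, so atropine could shift the baseline, and normalization would conceal that. For this to mislead me, though, atropine would have to slow the decay so much that carbachol had no room left to act. Removing muscarinic tone should, if anything, speed the decay, and the tissue's acetylcholinesterase keeps that tone low. I don't find occlusion plausible.

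Carbachol also depolarizes pyramidal cells and recruits interneurons, but membrane potential is held constant and GABA receptors are blocked. Dialysis, slice ageing and repeated bursts could change the decay over time, yet the interleaved atropine slices experience all of these and, in the proposed outcome, stay flat. Reduced glutamate release or increased input resistance could contribute to the altered waveform, but if atropine prevents them they are still muscarinic actions. The claim doesn't specify a location or channel, so they leave it intact.

Given that result, I'd be quite confident that the slowing requires muscarinic receptors. I would run the recordings as designed and then move on to subtypes. My first candidate is M1, because it is abundant in CA1 pyramidal cells and suppresses potassium conductances that help terminate synaptic depolarization, so I'd begin with an M1-selective antagonist in the same interleaved design.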